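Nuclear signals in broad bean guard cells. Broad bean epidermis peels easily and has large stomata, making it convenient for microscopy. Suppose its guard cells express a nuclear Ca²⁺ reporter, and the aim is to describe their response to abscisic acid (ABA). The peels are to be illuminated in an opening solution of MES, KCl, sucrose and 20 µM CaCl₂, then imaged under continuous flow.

In perfused Arabidopsis peels, guard cell nuclear Ca²⁺ fluctuates in this solution before ABA, confounding later peaks. Omitting the CaCl₂ largely prevents this. Treat that calcium as a possible background source in bean too.

Open stomata in the complete solution, image matched peels for 45 min with and without CaCl₂, then verify the reporter with 100 mM CaCl₂. Activity in both groups points to another source, while quiet in both permits the complete solution. If bean resembles Arabidopsis, omission will quiet the nuclei, and you should then record baselines without added CaCl₂.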